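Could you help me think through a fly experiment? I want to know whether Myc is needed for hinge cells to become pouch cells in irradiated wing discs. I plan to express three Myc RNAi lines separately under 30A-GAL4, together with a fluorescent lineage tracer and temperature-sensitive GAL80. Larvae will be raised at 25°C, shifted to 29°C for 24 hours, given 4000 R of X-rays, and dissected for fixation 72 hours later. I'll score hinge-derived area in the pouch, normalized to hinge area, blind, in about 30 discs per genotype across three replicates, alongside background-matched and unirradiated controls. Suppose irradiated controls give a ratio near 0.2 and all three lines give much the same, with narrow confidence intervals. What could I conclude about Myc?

RNAi lowers a protein by an amount that depends on the hairpin, the driver and the time allowed. Your tracer needs only enough GAL4 to trigger one permanent recombination, so labelled cells may still contain plenty of Myc. Three lines make a single bad hairpin less worrying, but all share the same driver and short induction. Knockdown could also fade during the 72-hour recovery, either if you return larvae to 25°C or as converting cells switch off 30A-GAL4. Nothing you measure separates these possibilities from Myc being dispensable, and narrow intervals only establish that the ratio barely changed.

You could therefore conclude that these constructs did not alter conversion under this regime, but not yet that Myc is unnecessary. Stain for Myc in lineage-marked cells at irradiation and about 24 and 48 hours afterwards, alongside irradiated controls, and keep larvae at 29°C during recovery if they tolerate it. If Myc is strongly depleted throughout and the ratio remains near 0.2, you can reasonably say that conversion does not require normal Myc levels.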